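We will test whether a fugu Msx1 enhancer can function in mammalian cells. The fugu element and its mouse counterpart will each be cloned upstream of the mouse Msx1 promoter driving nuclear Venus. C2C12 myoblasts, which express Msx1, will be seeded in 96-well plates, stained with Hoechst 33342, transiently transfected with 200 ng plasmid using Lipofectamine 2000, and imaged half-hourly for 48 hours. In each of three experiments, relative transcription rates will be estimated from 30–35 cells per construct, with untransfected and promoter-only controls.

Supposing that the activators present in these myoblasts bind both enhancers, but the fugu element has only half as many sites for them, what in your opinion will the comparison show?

We can write each cell's signal as plasmid copies times transcription per copy times fluorescence per transcript. Both constructs use the same promoter and make the same Venus message, so translation, maturation and decay should cancel. Hoechst and repeated illumination can stress the cells, but with equal exposure and healthy cultures, we have little reason to expect them to favour one enhancer.

Copy number cancels only on average. It varies widely between cells, so with 30–35 cells we might see roughly 20–30% uncertainty in a single experiment's ratio. That could blur a small difference, but hiding a roughly twofold one across three experiments would require consistently better delivery of the fugu plasmid, which is unlikely with comparable preparations and similar sizes.

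The detection threshold doesn't cancel exactly either. A weaker construct needs more copies to become visible, so choosing fluorescent cells flatters the fugu and especially the promoter-only construct. This would narrow the gaps, but should erase them only if most expressing cells sit near background, which is unlikely for an active enhancer driving bright, nuclear Venus.

So we should expect the fugu enhancer to raise transcription above the promoter-only control, but less than the mouse enhancer does. The rate needn't be exactly half, since cooperation between sites could widen the gap and redundancy could narrow it. That result would show that the fugu element functions as a weaker enhancer on a plasmid in these mammalian cells.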